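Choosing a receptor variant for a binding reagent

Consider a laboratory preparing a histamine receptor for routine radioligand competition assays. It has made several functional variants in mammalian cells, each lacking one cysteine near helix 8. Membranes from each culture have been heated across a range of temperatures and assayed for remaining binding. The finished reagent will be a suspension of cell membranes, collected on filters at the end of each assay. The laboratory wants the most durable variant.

A stability ranking is most trustworthy in the environment where it was measured. Tail-cysteine substitutions need particular care when a membrane screen is used to choose protein for work in detergent. A variant that has lost its palmitate can appear sound until it is extracted, and an apparently poor variant can prove nearly as stable as wild type afterward. Such projects call for comparing all candidates in purified form.

Here the reagent is itself a membrane suspension. The receptor never enters a micelle, so the existing screen measures the relevant property, and selection can proceed in the ordinary way.

Subtract nonspecific binding at each temperature and divide by the specific binding of an unheated sample. Fit the resulting curve to find the temperature at which half the binding remains, comparing only runs with the same heating time, buffer and ligand conditions. Choose the variant with the highest reproducible midpoint and adequate expression, then verify that binding holds over a full assay incubation. Purifying the panel would add work without improving this decision.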